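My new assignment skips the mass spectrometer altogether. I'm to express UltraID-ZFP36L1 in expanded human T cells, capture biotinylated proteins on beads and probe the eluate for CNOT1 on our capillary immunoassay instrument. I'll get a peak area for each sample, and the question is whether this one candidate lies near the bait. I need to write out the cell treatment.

Ordinarily I'd use 50 µM biotin for 10 minutes, but that pulse, fine in FLYRD18, doesn't clearly label these T cells. The reason is unsettled. Changing instruments leaves the labeling step as it was, so a missing peak could mislead me. I'll confirm expression and include matched UltraID-GFP and no-added-biotin samples. Windows of 2 to 3 hours can wait until someone asks about timing. For this question I'm using 500 µM for 16 hours at 37°C, which does label with this bait.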